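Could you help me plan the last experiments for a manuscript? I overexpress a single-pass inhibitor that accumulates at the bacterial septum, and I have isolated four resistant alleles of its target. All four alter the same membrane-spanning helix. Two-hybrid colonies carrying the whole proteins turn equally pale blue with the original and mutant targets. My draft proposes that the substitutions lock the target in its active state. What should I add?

First find out whether the inhibitor still reaches the septum in your mutants. Those pale blue colonies could look the same even if recruitment had essentially disappeared. How commonly that happens is unknown, but it would overturn your model.

I would make each allele the sole copy at its normal locus, then image tagged inhibitor together with an independent division marker. Score the percentage of rings carrying inhibitor, and verify that the fusion is intact and equally abundant across strains.

Meanwhile, use deletions and domain swaps to identify the part sufficient for septal localization. Faint localization is acceptable, and inhibition is unnecessary. Provided that part is stable, test it against all five targets by two-hybrid assay, with whole inhibitor on the same plates. Follow with replicated co-immunoprecipitations in your organism, expressing recovery relative to wild type.

Also compare lengths without inhibitor. Short cells or retained recruitment would keep activation worth investigating. If lengths are normal, rings lack inhibitor and the segment binds less, rewrite the paper around impaired recruitment.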